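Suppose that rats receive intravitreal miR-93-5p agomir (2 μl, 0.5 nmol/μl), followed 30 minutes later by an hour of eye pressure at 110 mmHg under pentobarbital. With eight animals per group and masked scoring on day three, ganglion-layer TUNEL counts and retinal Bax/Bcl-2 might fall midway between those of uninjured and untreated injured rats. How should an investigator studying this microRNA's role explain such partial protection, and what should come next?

The result would suggest that raising miR-93-5p reduces retinal apoptosis after ischaemia and reperfusion, while some of the injury proceeds by routes it does not control. Partial protection is a reasonable outcome for a single microRNA. The next steps are to confirm sequence specificity and identify the target responsible.

An hour at 110 mmHg largely stops retinal blood flow, setting off energy failure, excitotoxicity, oxidative damage and inflammation. A microRNA usually lowers its targets only modestly, and an injected agomir will not reach every cell equally, so complete rescue would be surprising. Fewer TUNEL-positive cells and a lower Bax/Bcl-2 ratio together fit reduced mitochondrial apoptosis, although they do not show that either protein is a direct target.

One might wonder whether 30 minutes gives the agomir enough time to act. Little target protein would be depleted before the pressure rose, which would matter if the cells all died during that hour. However, much of the apoptosis develops over the following hours to days, when a stabilized agomir should be active. The timing is therefore compatible with protection on day three.

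The follow-up should include a scrambled agomir injected on the same schedule, to separate the sequence's effect from that of the injection, and should confirm increased retinal miR-93-5p. A dose series would show whether protection has reached a plateau, while an antagomir would test whether the endogenous microRNA normally limits injury. Candidate targets such as PTEN or PDCD4 can then be examined by measuring their protein levels, comparing normal and mutated 3′ UTR reporters, and asking whether a microRNA-resistant version removes the benefit. Finally, RBPMS-positive ganglion cell counts and pattern electroretinography at two to four weeks would show whether the spared cells survive and function.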